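As cultures stop growing, Legionella lacking the export adaptor IcmS destroy DotL, a central component of their secretion apparatus. Proteins that never needed the adaptor are then poorly exported, and appear to depend on it.

Similarly, the conventional deletion of one polymerase loop takes with it a residue that positions DNA. The whole loop seems necessary, although returning that residue restores activity. Both alterations remove more than intended, and the intended target is held responsible for everything.

**Worked case.**

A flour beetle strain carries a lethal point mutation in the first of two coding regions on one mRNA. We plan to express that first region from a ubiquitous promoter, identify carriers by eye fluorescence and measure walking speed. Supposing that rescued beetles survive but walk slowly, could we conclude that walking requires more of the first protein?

Because both proteins are made from the altered RNA, a fault assigned to one may diminish the other. Like DotL or the positioning residue, the second protein could be an uncounted loss, inflating the first one's apparent role in walking.

The conclusion is therefore premature. In Drosophila, moi^1 lowers its transcript partner dTgs1 by about half, and restoring moi alone gives viable but impaired animals. The mechanism is unknown, and in beetles this is only a suspicion. Blot the second protein in wild type, mutants, and one-gene and two-gene rescues, before the mutants die. A deficit corrected only by both genes would confirm it. Unless the partner proves unaffected, build the baseline strain with both coding regions intact.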